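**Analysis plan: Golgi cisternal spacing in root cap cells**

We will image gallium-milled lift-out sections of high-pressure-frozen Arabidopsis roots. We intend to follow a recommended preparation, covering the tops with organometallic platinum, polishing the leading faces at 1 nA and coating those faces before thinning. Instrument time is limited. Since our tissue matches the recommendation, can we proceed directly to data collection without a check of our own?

We will run a local check first, because this preparation does not perform equally in every lab. The full sequence gives such sections continuous platinum and minimal curtaining, or milling streaks, where a low-current polish of bare-topped sections falls short. The cap's own contribution is unsettled, as those procedures also differ in current.

**Allocation.** About six sections from one block will share a grid. Half, chosen at random, will be polished before a 20-second cap is applied to the grid, and half afterwards. Every polish will use 30 kV, 1 nA and 4 µm z-depth. All faces will receive a 60-second coat and identical thinning.

**Assessment.** A reader unaware of allocation will grade platinum gaps and curtains in cryo-TEM images before any Golgi spacing is measured.

**Decision rule.** Similar curtaining in both groups will pause collection while we examine the face coat, contamination and sample quality. Smooth lamellae in both will permit either order. If capping first gives smoother lamellae, we will fix that order for the study.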